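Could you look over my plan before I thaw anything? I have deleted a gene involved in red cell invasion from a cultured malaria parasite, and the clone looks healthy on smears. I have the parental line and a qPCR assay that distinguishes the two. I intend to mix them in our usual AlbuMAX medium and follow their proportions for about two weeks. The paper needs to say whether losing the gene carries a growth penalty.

Run the competition in human serum and in AlbuMAX side by side. An invasion knockout can almost keep pace with its parent in AlbuMAX yet pay a several-fold larger cost in serum, so your current plan could miss the phenotype.

1. Divide one batch of RPMI 1640 containing HEPES, glutamine and hypoxanthine. Add 0.5% AlbuMAX II to one portion and 10% non-immune, blood-group-compatible human serum to the other. If possible, blend them 50:50 for a third arm.
2. Use the same supplement lots throughout, and the same red cells and handling across arms. Record whether the serum was heat-inactivated.
3. Grow each line alone in each medium for two cycles, so that the shock of switching is not scored as a cost.
4. Combine synchronized rings 1:1 in replicate 5 mL cultures at 5% hematocrit and 1% parasitemia. Feed daily and dilute regularly to 1%.
5. Collect DNA at mixing and at every cycle for seven or eight cycles. A weak line can be almost gone by the fifth.
6. Calibrate your qPCR on known DNA mixtures, then measure the knockout fraction p. For each well, regress ln[p/(1−p)] on the number of 48-hour cycles, omitting points outside the quantifiable range. The cost s is minus the slope.
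7. Report s by medium and test the cycle-by-medium interaction. An intermediate cost in the blend supports a supplement effect.

The evidence for this effect is narrow and its mechanism is unknown, so confirm your result with another serum pool and red cell donor, and with an independent clone or complemented line in both media. If the media agree closely, use AlbuMAX for follow-up work. If you find no cost, limit that claim to the media tested. Neither medium tells you the parasite's fitness in patients.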